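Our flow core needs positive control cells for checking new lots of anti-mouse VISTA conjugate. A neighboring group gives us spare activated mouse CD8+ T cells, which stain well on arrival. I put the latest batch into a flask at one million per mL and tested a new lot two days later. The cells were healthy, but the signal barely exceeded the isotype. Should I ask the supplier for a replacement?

**Best answer:** Check your cells before rejecting the lot. These blasts lose surface VISTA within 24 hours when seeded under roughly three million per mL, so even a good conjugate would look dead. Crowded cells stay positive for 72 hours or longer.

Get another batch and divide its live count by three million to find your maximum volume in mL. Hold the cells in 96-well plates, then compare the old and new lots side by side. The cutoff has support from only one laboratory, so use the old lot to confirm that your holding conditions work.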